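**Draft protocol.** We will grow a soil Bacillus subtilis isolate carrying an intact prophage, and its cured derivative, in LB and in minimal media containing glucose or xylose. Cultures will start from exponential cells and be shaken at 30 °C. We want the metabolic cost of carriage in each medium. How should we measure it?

**Comments.** The element being costed can kill its host as well as burden it. Both effects lower cell density, and their balance may shift with the environment. Any lysis by this prophage would therefore inflate your estimate, perhaps in just one medium.

That needs testing in Bacillus. In plain LB, E. coli K-12 with the O104:H4 outbreak Stx2a phage can grow normally, then collapse in early stationary phase to about 10-30% of its parent's final density, apparently by induction. Phages vary, however, and uninduced 933W lysogens can release none detectable. Proceed as follows.

1. Follow optical density for 24 hours, reporting doubling time, peak and final value.
2. In every medium, compare phage-to-chromosome ratios by qPCR between the starter and final whole culture.
3. Treat falling density with a large ratio increase as probable induction.
4. Estimate metabolic cost from minimal-medium deficits that do not track copy increases.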